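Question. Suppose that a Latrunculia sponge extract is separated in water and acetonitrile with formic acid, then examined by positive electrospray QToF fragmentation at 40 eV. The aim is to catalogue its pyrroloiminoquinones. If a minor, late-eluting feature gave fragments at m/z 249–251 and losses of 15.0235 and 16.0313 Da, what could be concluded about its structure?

Model answer. All this evidence consists of reaction products. A reaction used as a test may act on more structures than its intended target, making that target seem present where it isn't. Thus DNA containing aminoallyl-dU, a thymine replacement, is cleaved at that residue in a test for guanine. The cause is unknown, but the false inference is comparable.

Here collision is the test, and the losses, •CH₃ and CH₄, seem to report a methyl substituent. However, methyl-free pyrroloiminoquinones can produce both, apparently as their core rearranges. A known compound could therefore be announced as a new methylated analogue.

The fragments at m/z 249–251 suggest a discorhabdin, but N-methylation remains unassigned, since neither loss proves it. A putative assignment needs a precursor formula one CH₂ (14.0157 Da) above the unmethylated parent together with correspondingly shifted core fragments, or a matching N-methyl reference spectrum. No N-methyl marker fragment is established for discorhabdins, so the analyst should seek a standard matching in retention time and spectrum, or isolate the compound for NMR.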